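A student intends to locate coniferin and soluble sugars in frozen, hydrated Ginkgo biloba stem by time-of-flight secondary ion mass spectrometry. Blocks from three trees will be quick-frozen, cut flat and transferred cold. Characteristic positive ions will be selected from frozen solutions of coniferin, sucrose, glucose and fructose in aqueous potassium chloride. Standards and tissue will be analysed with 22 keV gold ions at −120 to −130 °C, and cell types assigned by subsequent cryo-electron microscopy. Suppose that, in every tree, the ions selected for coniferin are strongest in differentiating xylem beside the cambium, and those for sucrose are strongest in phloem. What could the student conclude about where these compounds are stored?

The obvious reading is that coniferin is stored mainly in differentiating xylem beside the cambium, and sucrose mainly in phloem.

This would fail if the compounds formed different ions in tissue than in the standards, so that the markers tracked something else. However, the standards resemble the tissue in the ways that matter most. Both are largely ice, potassium is the main cation of plant cell sap, and both are analysed with the same beam at the same temperature. Characteristic fragments arise from each molecule's own structure, so other constituents tend to change their yield much more than their identity. Coniferin and sucrose do share a nominal mass of 342, but coniferin's aromatic fragments distinguish it, and running both standards allows shared peaks to be excluded.

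Differences in yield could distort brightness somewhat. Yet a region that generally favoured ionisation would brighten both sets of markers together, whereas these peak in different tissues, and do so in all three trees.

The straightforward reading therefore holds. At the time of sampling, coniferin is concentrated in differentiating xylem, consistent with a reserve of precursor for lignifying walls, while sucrose is concentrated in phloem, consistent with its transport role. Quick-freezing preserves these positions, and cryo-electron microscopy identifies the cells that hold each pool. The student can report these as the main locations of the two compounds, expressed as relative distributions.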